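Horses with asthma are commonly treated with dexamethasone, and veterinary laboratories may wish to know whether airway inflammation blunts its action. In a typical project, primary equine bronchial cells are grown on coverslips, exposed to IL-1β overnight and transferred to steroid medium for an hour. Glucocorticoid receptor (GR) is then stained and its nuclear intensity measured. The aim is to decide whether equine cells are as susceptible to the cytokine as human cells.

A species comparison requires matching exposure schedules. Moving a coverslip into medium containing only steroid ends the cytokine exposure, and inhibition that took all night to develop may be undetectable an hour later.

In human lung epithelial culture, the working expectation for 5 ng/mL IL-1β and 10 nM dexamethasone is a loss of nearly a third of nuclear GR, provided the cytokine is present both overnight and during the challenge. Either period alone should leave the signal near control. Equine cells tested after washout could thus seem protected under conditions in which human cells would look equally unaffected.

Begin by tabulating the medium in each phase of the equine and reference protocols, and take the benchmark from the matching schedule. Then prepare four sets of coverslips, all rinsed and transferred alike, together with vehicle and cytokine-only controls.

| Set | Overnight | Final hour |
|---|---|---|
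| A | Vehicle | Steroid |
| B | IL-1β | Steroid |
| C | Vehicle | Steroid and IL-1β |
| D | IL-1β | Steroid and IL-1β |

For each horse, express nuclear intensity as a percentage of set A. Estimate (D − B) − (C − A) across animals, reading a negative value as more than additive inhibition. Report cytoplasmic intensity separately and measure total GR, because receptor loss can accompany altered transport.

Support any decrease with fractionation and immunoblotting, a cytokine dilution series, and reversal by IL-1 receptor antagonist, starting at 1 µg/mL and checking its activity on equine cells. Assess function with several steroid-induced genes, since resistance can spare some targets.

The human benchmark derives from a single line and may not transfer to primary horse cells. A normal set B beside a reduced set D suggests dependence on ongoing exposure, although it cannot exclude a slight lasting effect. Where duration matters, add coverslips with different intervals between rinsing and challenge.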